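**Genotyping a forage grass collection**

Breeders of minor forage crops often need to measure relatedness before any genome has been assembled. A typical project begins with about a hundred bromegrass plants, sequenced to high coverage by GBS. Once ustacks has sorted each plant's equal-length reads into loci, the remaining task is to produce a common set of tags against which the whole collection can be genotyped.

Although cstacks is conventional here, it may omit most shared tags without notice, with deep libraries especially vulnerable. Mark each consensus sequence with its source plant, concatenate them all, and apply ustacks again at a minimum depth of one (`-m 1`). Discard clusters occurring in under half the plants. Before read alignment, use blastn to identify tags with at least 98% identity, and retain one per group. Uncollapsed alleles draw reads apart and so mask SNPs. As testing has been limited, compare the yield with that of your installed cstacks.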